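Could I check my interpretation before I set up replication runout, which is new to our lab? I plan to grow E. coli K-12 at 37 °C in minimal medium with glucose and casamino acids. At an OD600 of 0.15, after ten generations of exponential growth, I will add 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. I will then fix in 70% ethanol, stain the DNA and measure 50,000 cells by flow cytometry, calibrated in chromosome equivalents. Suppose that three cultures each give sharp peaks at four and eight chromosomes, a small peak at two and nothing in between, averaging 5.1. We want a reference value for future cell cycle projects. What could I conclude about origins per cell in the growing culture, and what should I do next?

The usual reading is that each origin present at drug addition becomes one finished chromosome, giving 5.1 origins per cell. That requires existing forks to finish, division to stop and no further origins to fire.

Sharp peaks with nothing between them argue strongly against stalled forks, and the two, four and eight pattern indicates synchronous initiation. Ten generations of exponential growth and a low OD make an unsteady culture unlikely. Cephalexin acts quickly, although a few nearly divided cells may escape and slightly lower the mean. Doublets could inflate the eight peak, but extensive clumping should also produce events at six and twelve.

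The assumption your histogram cannot test is that initiation stopped immediately. Chloramphenicol blocks protein synthesis, but cells that already have enough DnaA may still initiate, because the transcription that helps activate oriC continues. Rifampicin blocks that step too, although labs report mixed results on whether it gives lower counts than chloramphenicol. If all four origins in a cell fired after chloramphenicol addition, that cell would finish with eight chromosomes and look exactly like one that had eight origins beforehand. The peaks would remain sharp, and all three cultures would share the bias.

The effect need not be large to matter. If a tenth of the cells moved from four to eight, the mean would rise by 0.1 × (8 − 4) = 0.4. That is only an illustration, but such an error would carry into every project using your reference.

You could therefore conclude that runout is complete, initiation is synchronous and cells finish with 5.1 chromosomes on average under this treatment. Most growing cells probably have four origins, but 5.1 may overestimate their mean.

Before adopting it, split each of three cultures at sampling and compare your treatment with 300 µg/ml rifampicin plus the same cephalexin. I expect rifampicin to give a smaller eight peak and a lower mean, with moderate confidence in the direction and little in the size. If its runout is equally clean, use the rifampicin value as your reference.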